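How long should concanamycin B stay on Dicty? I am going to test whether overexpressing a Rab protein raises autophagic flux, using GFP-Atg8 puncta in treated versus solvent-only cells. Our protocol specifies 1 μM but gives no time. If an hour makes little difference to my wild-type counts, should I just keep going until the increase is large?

Inhibitor-induced changes in puncta need not all reflect autophagy. In Dictyostelium, the two hours your dose needs to clearly block flux also mildly alters counts in the atg1 knockout, which builds no autophagosomes.

So put that knockout, expressing GFP-Atg8, beside wild type in an independently repeated time course. Subtract solvent counts, and pick an exposure giving measurable wild-type accumulation before the knockout shifts. Inhibition may be incomplete, making your estimates relative. Begin with 1.5 hours as a compromise, or use EDTA-free protease inhibitor cocktail for one hour at 2.5 times its recommended strength.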